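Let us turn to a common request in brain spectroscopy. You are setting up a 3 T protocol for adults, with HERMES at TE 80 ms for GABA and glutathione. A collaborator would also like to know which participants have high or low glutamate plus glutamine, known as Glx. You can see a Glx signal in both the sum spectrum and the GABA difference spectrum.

Put a short-TE PRESS scan in that voxel and take your main Glx result from it. Neither HERMES spectrum dependably agrees with PRESS about who is high or low, and scaling leaves that disagreement intact. If time forbids it, choose difference Glx beforehand and treat it as exploratory. Why not the sum, with every transient and no subtraction? Its Glx generally has a greater standard deviation across people, relative to the mean, and can shift with linewidth. Not every laboratory finds this, so calculate that ratio and the linewidth correlation for both spectra yourselves.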